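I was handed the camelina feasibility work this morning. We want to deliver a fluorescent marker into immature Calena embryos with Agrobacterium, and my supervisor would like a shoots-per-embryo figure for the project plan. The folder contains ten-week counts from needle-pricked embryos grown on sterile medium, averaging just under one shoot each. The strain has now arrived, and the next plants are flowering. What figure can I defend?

My first thought was to halve the old count for infection damage. But inoculating pricked camelina embryos can raise shoot formation, perhaps to more than double. Halving could leave me four or five times too low. A quick check on intact embryos would mislead me too, because inoculation may do nothing without the wound. I need to measure the combination.

1. I will excise mid-walking-stick embryos, 1.2–1.6 mm long, at 12–14 days after pollination and pre-culture them for three days.
2. I will allot three dishes of 20 each to untreated, pricked, inoculated, pricked plus inoculated, and pricked plus mock-inoculated groups. If pods run short, pricked plus inoculated comes first.
3. Just before inoculation, I will give the wounded groups three to five pricks in the hypocotyl with a 0.3 mm needle.
4. I will submerge the inoculated groups in Agrobacterium at OD600 0.3–0.6 with 150 µM acetosyringone, hold a 450 mbar vacuum for three minutes, release it slowly, wait twelve minutes, and blot. The mock gets all this without bacteria.
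5. I will co-cultivate in the dark at 21°C for 48 hours.
6. Every group then gets four weeks on shoot initiation medium, two on elongation medium, and four on rooting medium, with 150 mg/L Timentin. I will omit hygromycin, which would hide regeneration capacity.
7. I will score adventitious shoots per starting embryo, with dishes as replicates, and ask whether inoculation adds more after pricking than without it.

The pricked, inoculated mean is the figure I will report. Meanwhile, I will pencil in about three shoots per embryo for supplies and recount during elongation.

That placeholder has little evidence behind it, and Calena with our strain may behave differently. My mock dishes should show whether any gain needs the bacteria at all. Transgenic yield will need its own estimate under selection, where this boost cannot be assumed.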